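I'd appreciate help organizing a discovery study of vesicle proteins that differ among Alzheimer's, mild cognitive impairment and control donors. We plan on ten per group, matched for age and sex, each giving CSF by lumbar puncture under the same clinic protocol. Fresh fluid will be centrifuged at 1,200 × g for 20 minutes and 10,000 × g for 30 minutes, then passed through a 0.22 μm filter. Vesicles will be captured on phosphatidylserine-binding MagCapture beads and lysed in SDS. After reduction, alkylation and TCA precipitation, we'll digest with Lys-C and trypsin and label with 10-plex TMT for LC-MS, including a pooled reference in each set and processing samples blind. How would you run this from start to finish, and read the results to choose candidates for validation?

Let's start with what a TMT reporter measures, which is the relative amount of a peptide in whatever the beads retained. Could blood supply that signal? A traumatic tap adds cells, plasma proteins and vesicles. But we spin the fluid fresh, removing cells before they lyse, then filter and affinity-capture it. Some plasma vesicles will survive, but a false group difference would need heavy contamination or several bloody taps in one group. With one collection protocol, occasional outliers are likelier. We can spot them through red cell counts and haemoglobin, fibrinogen and apolipoprotein B rising together.

Could low yield hide real differences? CSF vesicles give little protein, and TCA pellets are easily lost. Combining TMT channels helps sensitivity, so this is a matter of choosing enough starting volume. A trial on spare pooled CSF, alongside a buffer blank, will show that and confirm enrichment of CD9, CD63 and CD81.

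So we can run the plan as designed. We discard the first millilitre or so, collect equal volumes into polypropylene, fix a red cell exclusion threshold beforehand, and standardise time to centrifugation. We capture with calcium present and no EDTA, balancing groups across preparation days. Thirty donors plus references need four 10-plex sets, each holding seven or eight donors, two or three per group, with randomised channels and the same pool. We check labelling efficiency, identify proteins at 1% false discovery rate, normalise loading, and bridge sets through the reference. For proteins seen in at least three sets, we model log abundance by diagnosis, age, sex and set. If nothing differs, p-values should be roughly uniform and donors should not separate by diagnosis. We shortlist proteins with controlled false discovery rates, several concordant peptides and effects that survive dropping any one donor, remembering that TMT compresses ratios. An intermediate level in mild cognitive impairment is supportive but not required, since that group is heterogeneous. We then validate the best five to ten by targeted MS or immunoassay in independent donors.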